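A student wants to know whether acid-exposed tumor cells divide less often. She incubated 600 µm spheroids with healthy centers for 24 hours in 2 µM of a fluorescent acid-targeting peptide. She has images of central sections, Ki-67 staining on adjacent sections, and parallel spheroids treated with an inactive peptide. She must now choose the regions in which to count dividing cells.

**Should she expect the label to fade inward?**

No. With pH-low insertion peptide variant 3, day-long retention in acidic tissue outweighs limited penetration. Expect a moderate rim, a trough near 50-100 µm, and a much brighter core.

**Where should she count?**

She should plot background-subtracted intensity in 20 µm bins, then compare Ki-67 in the trough with the deeper region where only the active peptide rises. Boundaries need checking because the evidence covers one line.

**Why not count everything fluorescent?**

The rim labels nonspecifically, so its dividing cells would inflate the acidic compartment's proliferation.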